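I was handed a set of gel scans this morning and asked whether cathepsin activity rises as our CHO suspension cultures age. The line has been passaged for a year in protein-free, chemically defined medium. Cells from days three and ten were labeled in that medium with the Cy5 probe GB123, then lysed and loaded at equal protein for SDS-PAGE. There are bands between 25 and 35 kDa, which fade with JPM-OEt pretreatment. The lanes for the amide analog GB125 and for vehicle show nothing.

Before I draw any boxes, I want to be sure that the empty GB125 lanes make sense. When cells are grown with serum, this analog and GB123 both label albumin strongly near 66 kDa. The warhead plays no part, and the signal stays through SDS-PAGE. In that setting I would expect a bright band in the negative control, and lane totals would overstate activity.

These cells, though, were grown and labeled in protein-free medium, and after a year of passaging there is no old serum to carry over. With no albumin supplied, that background has no source. Blank control lanes are the right result, and I have no reason to ask for a quenched probe or a medium-only sample.

I will do the ordinary densitometry. The bands respond to inhibitor and require the warhead, so I can take them as cathepsin activity. I will check that none is saturated, subtract local background, and divide day ten by day three for each band. Then I will report those ratios with their spread across cultures.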